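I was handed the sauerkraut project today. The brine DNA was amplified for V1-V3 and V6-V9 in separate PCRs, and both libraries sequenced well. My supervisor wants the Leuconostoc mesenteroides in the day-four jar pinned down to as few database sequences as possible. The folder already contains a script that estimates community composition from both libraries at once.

Can I just run that? It fits counts, so if Leuconostoc overamplified in one PCR, it could add references predicted to amplify only there. Read errors could add near-twins too. One library might therefore beat the pair.

I need three matching whole-community runs: V1-V3, V6-V9 and both. In each, I'll collect every L. mesenteroides group, spread its frequency evenly over its members, normalize within the species, and compute exp(−Σ p ln p). I'll report all three values and tentatively use the lowest-scoring list. Narrower needn't mean correct, so I'll check those candidates against both libraries.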